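Dear student,

How can an active compound look inert? A peptide that unhooks a sodium channel from its anchor does nothing detectable in resting sensory neurons, yet lowers their sodium conductance once they are sensitized. Probably the anchor matters most when extra channels reach the surface. A resting test can miss what a challenged cell depends on.

Now for your project.

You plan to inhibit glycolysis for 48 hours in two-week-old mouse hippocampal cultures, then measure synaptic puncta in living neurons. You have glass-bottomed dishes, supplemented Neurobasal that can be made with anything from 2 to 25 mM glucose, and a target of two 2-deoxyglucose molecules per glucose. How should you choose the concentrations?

You might look for the least glucose that untreated neurons tolerate, but that would be your resting test. Glucose corresponds to the anchor, and the inhibitor to sensitization. You would underestimate the need for sugar, and might credit synapse loss to signalling when cells were dying.

At 1:2, death rises as both sugars fall, even though there is less inhibitor. Possibly too little glucose flux remains. Start with 10 mM glucose and 20 mM 2-deoxyglucose, which can leave survival at control levels. Compare propidium iodide staining with controls given the same glucose and mannitol, continuing past 48 hours. If cells die, try more glucose instead of diluting the mixture.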